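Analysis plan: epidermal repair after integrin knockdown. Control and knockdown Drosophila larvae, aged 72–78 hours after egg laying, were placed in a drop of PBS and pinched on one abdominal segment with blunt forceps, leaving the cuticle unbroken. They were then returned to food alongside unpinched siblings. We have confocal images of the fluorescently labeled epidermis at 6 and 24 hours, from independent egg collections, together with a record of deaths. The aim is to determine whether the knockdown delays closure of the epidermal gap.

Analyze the images as collected, and keep PBS as the handling medium for any repeats. The medium becomes a concern when a needle pierces a larva of this age. In an aqueous drop, internal pressure regularly drives gut and fat body through the hole, which is why punctures are made under mineral oil and followed by ten minutes in the oil on ice. These pinches left the cuticle unbroken, so the organs had no opening to escape through, and oil has no established benefit for such wounds.

Code the images so that the scorer cannot identify the genotype. Trace the remaining gap in each larva, and classify the wound as open or closed. Treat each larva as one observation and egg collection as a blocking factor. Compare gap area between genotypes at 6 hours and the proportion closed at 24 hours, reporting each difference with a confidence interval. Inspect unpinched siblings for gaps caused by the knockdown alone. Report deaths and unreadable images by genotype, since unequal losses could distort the comparison.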